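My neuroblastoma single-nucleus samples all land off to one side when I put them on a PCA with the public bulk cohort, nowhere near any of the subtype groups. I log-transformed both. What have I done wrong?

Probably nothing. Nuclei are enriched for long, intron-rich transcripts and depleted of cytoplasmic RNA, so platform usually dominates a joint PCA, even after log transformation.

Sum raw counts per sample from tumor nuclei only, since normal cells can pull a sample away from its subtype. Convert both datasets to log CPM, and keep subtype signature genes expressed in both. Standardize each gene within each dataset, fit the PCA on bulk alone, and project your samples onto it. Check that known MYCN-amplified cases land where expected. Excluding normal nuclei does not always help, so run that check on all-nuclei sums too.

That standardization assumes a similar subtype mix. If your cohort is small or mostly high-risk, use rank-based signature scores, such as singscore, and compare among your own samples. If placement remains odd, bulk sequencing a few of the same tumors would let you estimate the platform offset directly.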